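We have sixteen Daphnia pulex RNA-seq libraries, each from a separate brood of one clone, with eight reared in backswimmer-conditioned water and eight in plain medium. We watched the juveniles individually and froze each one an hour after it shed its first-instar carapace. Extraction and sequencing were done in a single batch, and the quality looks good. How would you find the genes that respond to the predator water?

Use the standard two-group comparison. Molt phase confounds these experiments when broods are collected by age, particularly late in an instar, because one treatment may be nearer to molting than the other. You froze every animal an hour after its own observed molt, so your groups already match in phase.

Filter out barely expressed genes, inspect the usual PCA for failed libraries, and fit `~ treatment` to the raw counts in DESeq2, using all sixteen broods if they pass. Report fold changes with Benjamini–Hochberg adjusted p-values.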